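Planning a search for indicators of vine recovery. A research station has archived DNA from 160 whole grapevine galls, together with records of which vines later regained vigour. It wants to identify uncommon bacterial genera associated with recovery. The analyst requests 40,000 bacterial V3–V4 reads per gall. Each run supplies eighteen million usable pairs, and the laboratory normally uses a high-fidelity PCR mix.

Uncommon genera will be missed if organelles consume most reads, as they do with standard 341F/785R. Secure bacterial depth before testing associations.

1. Align the primers to the host's chloroplast and mitochondrial small-subunit genes. Place the reverse primer's 3′ end on a conserved bacterial base that differs in chloroplast. This can nearly eliminate chloroplast without blockers, although matching mitochondria will still amplify.

2. Order a phosphorothioate bond between the last two bases, or choose non-proofreading Taq. This is the decisive precaution, since proofreading enzymes should be expected to excise an unprotected mismatch and restore chloroplast amplification. One bond blocks editing by Q5, KAPA HiFi and Phusion. The evidence comes from other primers and templates, and laboratory results are mixed, with an unexplained exception in galls. Do not depend on that exception.

3. Assess database coverage, permitting no mismatches in the final five bases. Anticipate losing almost all Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes. If these are candidate indicators, use another method.

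4. Run a single PCR with adapter-bearing primers. Starting conditions for NEBNext are 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute. Adjust for your enzyme, particularly Taq, and gel-purify the product.

5. Sequence representative extracts from both outcome groups with each primer version. Tally bacterial, chloroplast and mitochondrial reads, verifying organelles against host references. If chloroplast remains, revisit the mismatch, protection and enzyme. Only after it almost disappears is 30–90% bacterial yield a reasonable, though thinly supported, expectation. The remainder is mainly mitochondrial and may warrant a blocker.

6. Calculate samples per run as N = R × f / (D × s), where R is usable pairs, f the lowest pilot bacterial fraction, D the target depth and s the pooling margin. Provisional values of f = 0.3 and s = 1.5 give 90 galls, so the archive needs two runs. Distribute recovered and unrecovered vines across both.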